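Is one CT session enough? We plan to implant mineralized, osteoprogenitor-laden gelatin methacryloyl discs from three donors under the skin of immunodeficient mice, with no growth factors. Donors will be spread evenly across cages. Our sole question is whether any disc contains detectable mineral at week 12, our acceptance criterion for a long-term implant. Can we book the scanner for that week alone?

Best answer: Cage effects would be many people's first worry, but you have balanced donors across cages. The long unwatched interval is more interesting, because whatever comes and goes within it leaves no record. That misleads people who use the ending to infer what happened earlier. Without BMP-2, discs like yours can show mineral in weeks 1–3 and lose it after about week 5, so they could be mistaken for discs that never held any.

Yours may well lose theirs, but a disc that loses its mineral fails your criterion regardless of its past. Book week 12 alone. Set the detection threshold beforehand, include a hydroxyapatite phantom, and report how many discs from each donor pass at that time.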